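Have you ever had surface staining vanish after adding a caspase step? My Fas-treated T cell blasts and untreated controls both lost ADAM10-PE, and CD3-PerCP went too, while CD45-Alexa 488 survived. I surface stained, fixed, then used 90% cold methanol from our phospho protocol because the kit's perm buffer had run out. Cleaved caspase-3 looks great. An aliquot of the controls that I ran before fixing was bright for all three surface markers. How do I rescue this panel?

The methanol is almost certainly responsible. PE and PerCP are proteins that lose their fluorescence when methanol denatures them, whereas Alexa 488 is a small dye that survives. That fits your bright unfixed aliquot and the loss in untreated cells. You can't restore the fluorescence, but the panel is easy to fix.

1. My first choice is to return to detergent permeabilisation, since cleaved caspase-3 doesn't need methanol. Surface stain, fix in 2 to 4% formaldehyde for 15 to 20 minutes, wash, and permeabilise for 15 minutes in PBS with 0.1% saponin and 0.5% BSA. Stain for caspase-3 for 30 to 45 minutes, keeping saponin in the antibody mix and washes because its effect is reversible.
2. If you have no saponin, try 0.1% Triton X-100 for 10 minutes after fixation. It is harsher on membrane proteins and scatter, so check that ADAM10 holds up.
3. If you need methanol for phospho targets, use small dyes such as Alexa 647 for the surface markers, choosing channels that avoid your caspase antibody. Alternatively, add the PE and PerCP antibodies after washing out the methanol twice. This depends on the epitopes surviving, and ADAM10 staining will then include the intracellular pool.

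Before repeating the experiment, split some stained control blasts into unfixed, fixed only, and fixed plus saponin tubes. Similar signals in all three mean you're ready to go. Include a Fas-treated saponin tube to confirm the caspase staining, and add a fixable viability dye before fixation.

Your existing caspase data should still be usable, gated on scatter and CD45, if the blasts are nearly all T cells. Leftover cells can often be restained for CD3, with UCHT1 usually tolerating methanol, but surface ADAM10 needs fresh samples.

On the repeat, compare ADAM10 separately in caspase-positive and caspase-negative cells, each with its own FMO. Apoptotic cells shrink and lose membrane, so a real decrease may remain after Fas treatment. Check your clone, though: 11G2 can almost stop staining apoptotic T cells, probably because exposed phosphatidylserine pulls its epitope too close to the membrane. Before calling a drop protein loss, confirm it by surface biotinylation and blotting of sorted, intact annexin V-positive and negative cells, or with an antibody to another epitope validated on apoptotic cells. With 11G2 alone, report reduced binding and leave abundance undetermined.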